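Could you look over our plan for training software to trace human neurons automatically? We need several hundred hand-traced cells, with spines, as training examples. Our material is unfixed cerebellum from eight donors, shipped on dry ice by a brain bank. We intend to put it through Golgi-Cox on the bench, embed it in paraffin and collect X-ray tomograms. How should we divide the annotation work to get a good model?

Change the staining before assigning annotators. Thawed, unfixed brain breaks itself down at bench temperature, so you could get only a quarter as many cells, and your software would learn from spine-poor survivors. Put barely thawed 3 mm slabs into chilled Golgi-Cox solution and hold them in a dark ice-water bath for 30 days, renewing it cold on days 1, 8, 15, 22 and 28. Expect somewhat shorter visible dendrites. Supporting evidence is modest, so inspect a spare piece optically, and confirm that your scanner resolves spines before annotation starts.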